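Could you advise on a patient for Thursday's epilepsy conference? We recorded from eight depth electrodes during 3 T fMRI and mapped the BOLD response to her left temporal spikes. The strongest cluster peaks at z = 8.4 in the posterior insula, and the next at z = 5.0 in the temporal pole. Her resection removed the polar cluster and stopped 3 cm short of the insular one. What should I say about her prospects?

Report the map as indeterminate. Implanted contacts suppress nearby signal, so the true focus can appear as a weaker cluster, and patients who have such a cluster removed often do well. A spared dominant peak suggests poor outcome only when no significant cluster is resected. Grouping her with those patients would make that warning much less reliable, although her map does not establish a good prognosis either.

Check whether the polar cluster lies within about 1.75 cm of contacts and survives other thresholds. Evidence is thin and mixed across laboratories, so test this reading against your centre's outcomes.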